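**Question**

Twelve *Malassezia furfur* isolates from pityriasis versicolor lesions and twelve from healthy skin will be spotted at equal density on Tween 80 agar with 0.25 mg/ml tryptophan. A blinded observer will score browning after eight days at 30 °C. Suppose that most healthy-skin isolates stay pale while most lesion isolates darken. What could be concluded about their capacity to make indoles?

**Model answer**

Capacity is being judged under a single, restricted diet. Cells lacking a supporting nutrient may fail to do something for which they have all the machinery. Retinal pigment cells, for instance, increase their nitric oxide signal under red light when their buffer contains pyruvate, but seem unresponsive without fuel.

Here the agar is the bare buffer. Pale isolates might simply be more demanding, and a difference in nutritional needs would be reported as a difference in indole capacity.

We could conclude only that the groups differ on this medium. At up to 0.5 mg/ml tryptophan, Tween 80 agar underestimates some strains. Pigmentation depends on carbon and inorganic sulfur as well as nitrogen, and missing sulfur is a plausible, unproven culprit. Repeat the screen on peptone-free mDixon at 0, 0.1, 0.25 and 0.5 mg/ml tryptophan. Retest pale isolates on a glucose, salts and lipid medium containing sulfate, and accept them as low producers only if they grow comparably, stay pale on both, and are low by LC-MS.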